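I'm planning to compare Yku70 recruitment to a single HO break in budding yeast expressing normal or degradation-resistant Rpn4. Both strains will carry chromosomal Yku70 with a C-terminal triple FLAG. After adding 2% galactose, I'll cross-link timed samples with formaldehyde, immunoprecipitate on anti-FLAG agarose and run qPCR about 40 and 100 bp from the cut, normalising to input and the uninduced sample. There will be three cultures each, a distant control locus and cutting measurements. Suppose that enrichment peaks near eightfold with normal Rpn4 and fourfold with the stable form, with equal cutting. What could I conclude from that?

Your qPCR counts DNA near the break that comes down with the beads, whether through cross-linked Yku70 or nonspecific sticking. If Ku were not recruited, you would expect about onefold enrichment over the uninduced sample. A general rise in background after galactose would also appear at the distant locus. Broken chromatin could be somewhat stickier, but a local four- to eightfold rise is unlikely from that alone, and an untagged strain would check it.

Resection could hide signal by removing template so close to the cut. However, normalising to each time point's input largely corrects for that loss, and the time course would reveal a peak that had merely shifted. Faster resection could also displace Ku, but that would be a real reduction in occupancy. Equal cutting removes the simplest alternative, that one strain offers fewer ends.

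Provided the distant locus stays flat, you can conclude that stabilising Rpn4 reduces Yku70 association with the break, roughly halving peak enrichment. That is consistent with impaired end joining, although it does not measure repair or distinguish less Ku protein from poorer loading or shorter retention. An anti-FLAG western blot and a rejoining assay would be the useful next steps.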